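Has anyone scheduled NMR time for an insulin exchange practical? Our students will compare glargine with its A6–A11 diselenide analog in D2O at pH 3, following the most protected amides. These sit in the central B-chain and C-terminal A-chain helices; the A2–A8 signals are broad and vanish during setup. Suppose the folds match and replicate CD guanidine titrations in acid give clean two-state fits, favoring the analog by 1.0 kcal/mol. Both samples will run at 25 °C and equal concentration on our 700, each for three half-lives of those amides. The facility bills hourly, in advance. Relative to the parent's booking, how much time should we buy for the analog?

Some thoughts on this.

What does the usual calculation give? At 25 °C, RT is 0.59 kcal/mol. An extra 1.0 kcal/mol would slow exchange about 5.4 times. But that requires these amides to exchange through the same unfolding event that guanidine reports.

Do they? I look at where the substitution sits. The A6–A11 bridge anchors the first A-chain helix. Its signals are broad and vanish quickly, so that segment is probably moving and opening constantly. The protected amides lie elsewhere, around the A20–B19 disulfide. They stay protected while their neighbor frays. That suggests the two regions are only loosely coupled in water.

What would selenium change, then? It could improve packing around the mobile segment. CD sums helix across the molecule and could register that gain. Yet the core amides could still exchange through smaller openings that leave the new bridge's surroundings unchanged. The gain would then cancel between their closed and open states. Do clean two-state fits exclude this? No. A smooth denaturation curve cannot reveal the rare, partly open forms that govern exchange without denaturant.

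Could the molecules protect each other? Insulin does dimerize, but acid and equal concentrations should limit any difference between matching folds. Could they form fibrils during the run? That seems a small risk in unstirred tubes at 25 °C. Intrinsic exchange rates should also match, since pH, temperature and the local sequences are essentially the same.

So I expect the analog's half-lives to be nearer the parent's than five times longer. I am only moderately sure, because the bridge does touch the core. If exchange proves slower, it continues outside the magnet for free. You can hold the tube at 25 °C and take a short late spectrum.

I would buy about the same amount of time for the analog as for the parent.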